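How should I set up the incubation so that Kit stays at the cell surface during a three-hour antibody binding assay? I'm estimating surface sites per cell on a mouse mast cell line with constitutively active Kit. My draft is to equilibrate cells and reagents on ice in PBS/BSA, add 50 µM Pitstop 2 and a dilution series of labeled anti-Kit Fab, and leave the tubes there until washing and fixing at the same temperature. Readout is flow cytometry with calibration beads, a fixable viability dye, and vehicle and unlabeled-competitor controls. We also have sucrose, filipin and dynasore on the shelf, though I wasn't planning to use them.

Constitutively active Kit can internalize without ligand, so three hours would be a real concern in warm cells. These cells, however, are chilled before the Fab arrives and stay on ice through washing and fixation. Pitstop 2 is meant for cells at temperatures where clathrin-coated pits are forming and budding. Near 0 °C that traffic has essentially stopped, leaving the drug almost nothing to inhibit.

Does the mutation change that? It keeps the kinase active and can mark the receptor for uptake, but the receptor still needs the same temperature-sensitive machinery to leave the surface. It may lower the number of surface sites present at the moment of chilling, but that is part of the biology being measured. Cold also arrests recycling and delivery of new receptor and greatly slows shedding, so it preserves the starting population more completely than a clathrin inhibitor could. A monovalent Fab won't crosslink Kit, and equilibrating the reagents beforehand removes the obvious chance for a warm interval.

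Against no expected benefit, 50 µM Pitstop 2 brings solvent and a risk of off-target effects over a long exposure. The other bottles have no more to offer. Dynasore targets a scission step already arrested by cold, hypertonic sucrose shrinks cells, and filipin disturbs the very membrane whose receptors I want to count.

Cold does slow binding, so the lowest Fab concentrations might fall short of equilibrium. That would matter more for an affinity estimate. Site number comes from the plateau, where binding is fastest, and the dilution series will show whether that plateau is reached. The unlabeled competitor accounts for nonspecific binding, while the viability dye excludes leaky cells in which the Fab could reach intracellular Kit.

I would leave out Pitstop 2, along with the vehicle control it required, and keep the other inhibitors on the shelf. The rest can run as written, on ice from equilibration through fixation.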